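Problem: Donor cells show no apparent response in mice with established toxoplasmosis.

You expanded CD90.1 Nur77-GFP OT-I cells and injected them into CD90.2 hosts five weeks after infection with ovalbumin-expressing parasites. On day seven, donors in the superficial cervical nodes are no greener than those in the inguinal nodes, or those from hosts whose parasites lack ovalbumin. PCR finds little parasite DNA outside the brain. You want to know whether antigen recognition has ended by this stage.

The usual reading is that equal GFP means no recognition, but this can be a false negative. Expanded cells may show matching GFP at day seven while the fully divided share is roughly five times higher with antigen. Culture carryover, antigen-independent induction and signal decay are all possible explanations. The evidence comes from one model and time point, so test whether GFP separates your two infections before relying on it.

Let proliferation settle the question:

1. Use time-matched hosts infected with the ovalbumin or parental strain. Uninfected hosts cannot reveal bystander division.
2. Rest the expanded cells, record their starting GFP, and label them with CellTrace Violet just before intravenous injection.
3. Seven days later, harvest cervical nodes, inguinal nodes and brain separately.
4. Identify donors by CD90.1, since heavily divided cells lose the dye. Draw the fully diluted gate on unlabelled host CD8 cells.
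5. Calculate F = 100 × fully diluted donors / all donors for each sample. F describes the recovered cells, not the share of injected cells that responded.
6. For each node type, subtract mean parental F from mean ovalbumin F. Repeat the experiment and treat each repeat as a block in the analysis. A reproducibly positive difference shows antigen-dependent stimulation.

Check that donors accumulate in the brain only when ovalbumin is present, and that they are fully diluted there. High F in parental hosts points to culture-driven or bystander division.

Do not treat the inguinal nodes as a negative control. They can match the cervical nodes despite a weak PCR signal, and antigen may remain from the acute phase. Divided cells also recirculate, so to locate recognition, add an earlier harvest or block node egress after the donors have homed.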